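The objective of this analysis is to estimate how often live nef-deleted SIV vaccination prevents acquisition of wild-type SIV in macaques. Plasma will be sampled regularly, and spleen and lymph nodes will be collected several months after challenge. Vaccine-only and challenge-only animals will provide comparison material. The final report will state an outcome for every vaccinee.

The usual first choice is strain-specific PCR, which we will run, but it can miss infection that has since subsided. We will therefore also assay lymph node T cells against Nef peptides absent from the vaccine and stain spleen for wild-type Nef in every animal. Reproducible traces without challenge viraemia will be tabulated as probable controlled or cleared infection, distinct from both overt superinfection and uniformly negative results. Because these markers are poorly validated, vaccine-only animals will serve to check for false positives. Uniform negatives will not be called proof of sterilising immunity.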